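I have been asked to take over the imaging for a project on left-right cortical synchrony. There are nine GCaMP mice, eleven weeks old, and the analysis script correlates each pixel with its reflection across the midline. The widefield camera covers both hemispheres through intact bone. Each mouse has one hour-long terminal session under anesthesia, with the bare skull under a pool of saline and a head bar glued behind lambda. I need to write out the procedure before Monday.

A hurried map could show weak synchrony where something on the skull had merely hidden one member of a pixel pair. I should work out whether our glue could do that.

It happens in chronic preparations, where cyanoacrylate or methacrylate is spread across the field and hardens around bubbles and drying flaws. For those I would choose NOA61 under a coverslip, because I could remove defects before UV curing. That advantage has not held in every lab, so I would check it on pilot windows.

Here, though, the light crosses only saline and bare bone. The glue sits behind the field, and nothing hardens over the cortex. A bubble can be flushed away at any moment. The ordinary acute preparation is right, and I will run it as follows.

1. I will anesthetize the mouse under our approved protocol, protect its eyes, and maintain its temperature.
2. I will expose the skull and gently remove the periosteum over both hemispheres.
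3. I will dry the bone behind lambda, attach the bar with our normal glue, and let it set.
4. I will form the retaining well outside the imaging area and fill it with warm saline.
5. I will focus on the vessels, confirm that both sides are evenly lit, and rinse away any hair, blood, or bubbles.
6. I will record with anesthetic depth as steady as possible, topping up the saline between runs because drying bone loses transparency.
7. I will take a closing vessel image to compare with the starting view, then euthanize the animal as the protocol specifies.
8. I will align the frames, mark the midline, mask the edges, apply our normal preprocessing, and calculate the mirror-pixel correlations.

Monday's session can go ahead with the supplies already on the shelf.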